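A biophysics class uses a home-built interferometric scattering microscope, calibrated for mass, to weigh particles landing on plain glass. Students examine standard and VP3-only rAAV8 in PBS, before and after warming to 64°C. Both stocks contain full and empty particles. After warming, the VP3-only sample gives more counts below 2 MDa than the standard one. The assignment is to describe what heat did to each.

**Question 1. Did the VP3-only capsids break more readily?**

These counts cannot establish that. Capsids that repeatedly bind and unbind appear to produce spurious small masses. Heated standard capsids stick, probably through exposed VP1/VP2 regions, which suppresses the effect. VP3-only capsids continue unbinding. A blank lacks capsids and an unheated control can adhere differently, so neither supplies a correction.

**Question 2. How should students test this explanation?**

They should retain negative masses and find U = unbinding/(binding + unbinding) from mirrored capsid windows in all four samples. If the spreads within 2 MDa on both sides of zero rise and fall with U, an artifact is likely. Because the mechanism is inferred, they should check for species slower than capsids by sedimentation velocity at 230 and 260 nm.

**Question 3. Would a genome-sized peak and a larger empty fraction prove ejection?**

No. A peak removed by nuclease shows free DNA, but the empty fraction also grows when full capsids preferentially aggregate or disintegrate. Showing that new empties formed requires verified empty-free stock or an internal standard.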